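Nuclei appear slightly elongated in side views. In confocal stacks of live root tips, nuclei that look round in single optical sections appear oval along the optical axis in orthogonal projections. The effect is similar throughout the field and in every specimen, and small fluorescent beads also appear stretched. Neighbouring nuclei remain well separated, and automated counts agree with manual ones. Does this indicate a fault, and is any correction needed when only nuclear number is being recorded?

No, this is normal, and no correction is needed for counting. A confocal microscope resolves less well along the optical axis than across it, typically by a factor of about three or more, so every object appears somewhat stretched in side views. The beads show that the effect is optical, and its uniformity is what you would expect from a healthy instrument. A refractive index mismatch, such as an oil objective used on roots in water, can add further stretching, but it does not change the number of nuclei.

What matters for your purpose is that neighbouring nuclei stay separate and that automated counts match manual ones, and you have established both. Keep the same objective, pinhole and z-step, and spot-check the counts if you move to deeper or more crowded tissue.

Axial calibration would only become necessary if you later measured nuclear volume, shape, depth or number per unit volume.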